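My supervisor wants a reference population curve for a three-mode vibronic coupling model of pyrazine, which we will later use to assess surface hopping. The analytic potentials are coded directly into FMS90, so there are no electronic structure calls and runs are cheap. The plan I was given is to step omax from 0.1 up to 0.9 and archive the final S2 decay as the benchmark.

I cannot treat this ladder as a convergence series. Analytic surfaces leave the spawning logic unchanged, so omax is both the floor on parent-child overlap at spawning and the ceiling on the back-propagated child's overlap with existing functions. Each end of the ladder can lose needed spawns and delay S2 decay without spoiling the norm. I will archive the 0.5 curve once I have checked it against 0.4 and 0.6 from matching initial conditions. That window is only empirical, and three modes are affordable, so I will also run exact wavepacket propagation.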